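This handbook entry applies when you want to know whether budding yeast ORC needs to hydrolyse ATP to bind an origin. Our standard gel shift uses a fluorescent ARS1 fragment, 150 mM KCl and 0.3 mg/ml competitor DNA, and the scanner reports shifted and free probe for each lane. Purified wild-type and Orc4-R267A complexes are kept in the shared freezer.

1. Suppress hydrolysis by giving wild-type ORC ATPγS, because this supports about as much binding as ATP. Check turnover in long incubations, since the analogue is slowly hydrolysed.
2. Include ATP and apyrase-treated, nucleotide-free reactions as references. Calculate shifted/(shifted + free) below saturation, expecting roughly sevenfold stimulation by ATP.
3. Test R267A in the same way before relying on it. Although it looks normal in mild footprinting, it lacks ATP stimulation in this buffer.
4. If the mutant fails where ATPγS succeeds, do not blame lost hydrolysis, because both treatments suppress it.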